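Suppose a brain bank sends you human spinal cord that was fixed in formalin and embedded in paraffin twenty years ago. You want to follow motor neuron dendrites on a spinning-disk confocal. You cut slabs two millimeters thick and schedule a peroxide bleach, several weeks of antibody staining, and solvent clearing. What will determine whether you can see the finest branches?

Such images arise from two sources, your label and the neurons' own lipofuscin. Copper applied after staining, as on slides, dims both in cleared slabs. So apply it before the antibodies. After bleaching and washing, give three hours in darkness in 10 mM copper sulfate, 50 mM ammonium acetate, pH 5. Wash in PBS for an hour twice, then overnight. Pigment stays suppressed for weeks.

Labs disagree on the benefit, so image treated, untreated and no-primary pieces identically. Check at edge and center that background falls while signal above background survives.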